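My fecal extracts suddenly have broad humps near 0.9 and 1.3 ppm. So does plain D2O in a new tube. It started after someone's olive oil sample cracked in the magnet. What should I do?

There is almost certainly olive oil left in the probe. Those positions match the methyl and methylene signals of fatty chains, and seeing them with D2O in a new tube puts the source outside your extracts. A film outside the sample is poorly shimmed, which is why you get humps.

Stop the queue and tell the facility manager, sending the blank spectrum and the date of the breakage. There may still be glass inside, which could break more tubes or damage the insert. Don't push a swab down the bore, pour in solvent or try heating it off. The oil won't evaporate, and probes are easily damaged.

The quickest confirmation is to acquire with no tube in the magnet, unlocked, using the same scans and gain. If the humps remain, they come from the probe. If they vanish, oil may be transferring to tubes from a spinner or depth gauge, or the shared D2O may be contaminated, so try fresh D2O with a clean spinner.

The manager will normally remove a room temperature probe and clean it with solvents approved by the manufacturer. A cryoprobe needs its own procedure and may need an engineer. Have the upper stack, spinners, depth gauge and any autosampler gripper cleaned at the same time, or they will carry oil straight back in. Afterwards, reshim and run a blank with as many scans as your real samples, since a quick one can miss residue. If repeated cleaning fails, the probe needs servicing.

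Meanwhile, keep your extracts at minus 80 °C or use another instrument, wiping the outside of any exposed tubes with isopropanol first. Plan to rerun everything acquired since the spill, because the humps lie under butyrate, valerate, the branched chain amino acids and lactate. For samples you can't repeat, subtract a blank acquired with identical settings or exclude those regions from every spectrum in the study. Save your contaminated blank for that purpose, as you can't recreate it after cleaning.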